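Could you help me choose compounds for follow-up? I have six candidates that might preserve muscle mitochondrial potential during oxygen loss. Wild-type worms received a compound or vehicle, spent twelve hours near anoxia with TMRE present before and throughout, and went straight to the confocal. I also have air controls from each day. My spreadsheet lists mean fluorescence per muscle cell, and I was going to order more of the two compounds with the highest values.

Remeasure before ordering. Hypoxia creates mitochondrial protein aggregates that TMRE stains, including in wild-type animals, so a compound that increases aggregation could top your ranking despite depolarization.

Return to single slices, subtract background, and outline all mitochondria, including faint ones. Find compact bright spots using one fixed rule, pad them by one optical resolution width, and cut them out. Rank compounds against vehicle by the remaining median per worm, normalized to that day's air controls. Give puncta counts their own column. The bias is unmeasured, so compare rankings with and without exclusion.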